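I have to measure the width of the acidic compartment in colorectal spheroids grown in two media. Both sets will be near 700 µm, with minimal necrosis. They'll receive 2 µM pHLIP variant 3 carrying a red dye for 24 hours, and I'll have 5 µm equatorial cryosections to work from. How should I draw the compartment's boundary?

I need a border from a signal that reflects both exposure and local chemistry, summed over a long time. In such cases the outside can stain merely because it is bathed in label, while the inside gradually banks whatever it binds. One threshold may then be crossed several times.

A simple cutoff here could count the rim as acidic and inflate the width. Correcting for an assumed inward fade would exaggerate a core that is already strong.

I should expect moderate nonspecific labeling in the outer 50 µm, a trough at about 50-100 µm, then a much brighter center, probably from retention of acid-inserted peptide. For each medium I'll add parallel spheroids with non-inserting K-pHLIP and plot background-subtracted intensity in 20 µm bins. If the dyes differ, I'll multiply the control profile by the probe-to-control ratio at the rim and subtract it from the probe profile. The boundary goes where pHLIP rises beyond the trough and the control does not, located separately for each medium.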